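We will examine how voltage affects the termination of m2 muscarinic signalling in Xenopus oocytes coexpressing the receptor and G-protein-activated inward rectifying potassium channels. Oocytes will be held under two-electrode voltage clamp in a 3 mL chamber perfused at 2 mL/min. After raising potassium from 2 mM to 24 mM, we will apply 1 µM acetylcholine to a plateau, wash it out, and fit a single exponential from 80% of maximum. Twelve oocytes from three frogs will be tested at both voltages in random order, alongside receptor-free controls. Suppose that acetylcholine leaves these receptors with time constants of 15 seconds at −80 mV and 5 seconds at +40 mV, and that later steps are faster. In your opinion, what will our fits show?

The first thing I would compare is how fast acetylcholine leaves the receptor and how fast it leaves the chamber. A well-mixed 3 mL bath perfused at 2 mL/min exchanges with a time constant of 90 seconds, six times your slower dissociation time and eighteen times your faster one. After 15 seconds of washing, about 85% of the agonist remains, so vacated receptors simply bind it again. For the intrinsic rates to dominate, exchange at the membrane would need to take about a second or less. Favourable flow past the oocyte might beat the bath average, but is unlikely to gain a hundredfold.

Saturation adds to the delay. Half-maximal activation of GIRK through m2 typically needs roughly tens of nanomolar acetylcholine, so 1 µM is well up the plateau. Taking 30 nM for illustration, the current would reach 80% only after about three minutes and 50% after about five. Starting the fit at 80% removes the shoulder, but the remaining decline still follows the falling concentration through the dose-response curve.

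Voltage can still leave a misleading signature. Weaker binding at +40 mV would make the current start falling earlier, by about 100 seconds for a threefold affinity change, while the final tails at both voltages approach the same 90-second time constant. Receptor-free controls and random ordering would not reveal this.

I expect your fits to give roughly 100 to 200 seconds at both voltages, with the threefold difference largely lost and any remainder being no measure of dissociation. To recover 15 and 5 seconds, use a fast local jet or a much smaller, faster chamber, such as 100 µL at 10 mL/min, and lower acetylcholine towards its half-maximal concentration. Time the exchange at the oocyte using the current response to a potassium step, then confirm that faster flow no longer shortens the fitted decay.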